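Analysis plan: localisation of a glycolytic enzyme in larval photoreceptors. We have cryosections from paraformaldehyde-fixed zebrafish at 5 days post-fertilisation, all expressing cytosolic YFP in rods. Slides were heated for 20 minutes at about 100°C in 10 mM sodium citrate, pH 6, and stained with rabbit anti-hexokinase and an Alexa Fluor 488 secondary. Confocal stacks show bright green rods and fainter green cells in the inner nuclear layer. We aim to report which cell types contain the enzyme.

The rods carry YFP, which is collected in the same channel as the secondary. Hot citrate can quench GFP while leaving YFP bright, so the reporter could supply all the green in these cells. Rod expression will be recorded as undetermined in the existing stacks. Inner nuclear layer signal will be scored, subject to antibody validation.

To resolve the rods, we will stain fresh sections using an Alexa Fluor 647 secondary and keep the green channel for cell identification. Sections from the YFP line will also go through the whole procedure without primary antibody. Rods will count as positive only if they show far-red signal that is absent from this control. Staining pattern will not decide the matter, because reporter and enzyme can both occupy the cytoplasm.

Evidence for YFP survival is qualitative and laboratories differ. We will therefore image unstained sections before and after retrieval at the staining exposure, alongside a treated non-transgenic sibling. Green will be released for antibodies only if the reporter falls to the sibling's background.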